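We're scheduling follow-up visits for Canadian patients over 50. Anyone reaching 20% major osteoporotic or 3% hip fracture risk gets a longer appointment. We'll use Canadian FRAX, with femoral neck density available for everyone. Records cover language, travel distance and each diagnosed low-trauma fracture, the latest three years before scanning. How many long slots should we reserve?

Recent fractures would ordinarily be the concern, but yours all fall outside the two-year window. Your count does, however, depend on one input standing for many histories, and a mild majority drowns out a severe minority. Thawed cartilage microtissues show this when living interiors keep viability high despite dead surfaces. Here, uncomplicated single fractures obscure vertebral and multiple ones, so you would probably book too few slots.

Correct the scores before counting. Raise major fracture probability by a factor of 1.3 for a clinical vertebral fracture or two or more fractures, and hip probability by 1.7 for two or more. Don't count skull, neck, hand, ankle or foot fractures, and don't adjust for a hip fracture alone. Reserve a long slot for everyone then reaching either threshold, including a multiple-fracture patient whose 2.0% hip risk becomes 3.4%.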